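Clodronate liposomes are injected into a mouse's abdomen to find out what the macrophages there do, by killing them. Yet even small doses reach the blood and destroy most liver macrophages. Replacements restore the counts, so an outcome can be pinned on the abdominal cells with nothing looking amiss.

Similarly, the chaperone BRICHOS stops amyloid fibrils from generating small, membrane-damaging clusters. It also neutralises clusters that arose from free protein, which then get traced to fibrils by mistake. The mechanisms differ, but each tool reaches beyond what it is supposed to test.

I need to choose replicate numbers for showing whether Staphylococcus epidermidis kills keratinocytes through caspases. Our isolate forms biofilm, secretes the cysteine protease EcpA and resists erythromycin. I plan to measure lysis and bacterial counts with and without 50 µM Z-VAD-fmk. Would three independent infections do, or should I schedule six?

Either way, the attribution would hang on a single inhibitor, and repetition only makes a misassigned effect more precise. Caspases are my abdominal macrophages or fibril route, and EcpA could be the unintended casualty. If it promotes death and the drug blocks it, I would exaggerate the caspases' role.

There is a specific reason to suspect this. Z-VAD-fmk inhibits purified staphopain A, a related S. aureus protease that drives apoptosis-like epithelial death without altering early bacterial numbers. That proves nothing about EcpA, so the first slot in my schedule goes to a fluorogenic assay of purified EcpA, with drug concentrations bracketing 50 µM and vehicle, no-enzyme and E-64 controls. If it is inhibited, I will spend the extra plates on drug comparisons with wild-type, protease-deficient and complemented strains, plus caspase-knockout cells, and set replicate numbers for that design.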